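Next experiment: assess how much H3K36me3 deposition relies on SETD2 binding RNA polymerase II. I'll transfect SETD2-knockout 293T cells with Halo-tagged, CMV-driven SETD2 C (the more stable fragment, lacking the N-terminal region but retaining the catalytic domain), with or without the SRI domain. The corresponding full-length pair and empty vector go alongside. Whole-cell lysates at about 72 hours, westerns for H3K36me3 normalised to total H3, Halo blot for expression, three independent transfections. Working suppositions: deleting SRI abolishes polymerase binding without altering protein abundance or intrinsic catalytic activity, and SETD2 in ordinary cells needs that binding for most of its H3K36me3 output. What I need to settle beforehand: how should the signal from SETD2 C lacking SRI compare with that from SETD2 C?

If I follow the enzyme from the plasmid, CMV drives abundant transcript, and removing the N-terminal region lets the protein escape much of its normal turnover. SETD2 C should therefore accumulate far above endogenous levels. Without SRI it loses polymerase binding, but it still encounters nucleosomes and can methylate them.

Is that enough to matter? Recruitment raises the local concentration of a normally scarce enzyme, and a large excess can substitute for it. Over 72 hours, even inefficient methylation accumulates, while the intact fragment may approach saturation. My lysate then pools all H3K36me3, discarding any information about whether it landed on transcribed genes. Normalising to H3 cannot recover that, and matching Halo bands would show only that both fragments are equally overexpressed.

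I therefore expect SETD2 C lacking SRI to give strong H3K36me3, close to or modestly below SETD2 C and well above empty vector, even though normal SETD2 depends on polymerase binding. The less abundant full-length pair should show a clearer drop. To assess normal dependence, I would rely on that pair, titrate expression towards endogenous levels or delete SRI at the endogenous locus, and use spike-in ChIP to check where the mark lands.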